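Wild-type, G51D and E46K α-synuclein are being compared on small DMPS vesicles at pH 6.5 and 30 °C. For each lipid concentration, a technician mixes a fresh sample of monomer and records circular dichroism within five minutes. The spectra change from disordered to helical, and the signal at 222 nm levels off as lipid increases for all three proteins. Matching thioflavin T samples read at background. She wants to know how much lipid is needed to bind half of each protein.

Each point comes from freshly mixed monomer, so this plateau reflects saturation with lipid. Plateaus become misleading when variants are ranked by aggregation over time. There, slow variants on DMPS can overtake wild type after 200–300 h, and recording must last at least 400 h. Those late fibrils play no part in a five-minute binding measurement, so the ordinary analysis applies.

Free protein is disordered and bound protein is helical. With a fraction f bound, their contributions to ellipticity add:

θ = (1 − f)θ_free + fθ_bound.

Rearranging gives

f = (θ − θ_free)/(θ_bound − θ_free).

Subtract the matching vesicle blank and normalize for protein concentration. For each variant, take θ_free from its lipid-free sample and θ_bound from its own saturation level, since bound variants may differ in helicity. Calculate f at each point, plot it against lipid concentration and interpolate to f = 0.5. Compare these values at equal protein concentration, with uncertainty from replicate titrations. No longer incubation is needed.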